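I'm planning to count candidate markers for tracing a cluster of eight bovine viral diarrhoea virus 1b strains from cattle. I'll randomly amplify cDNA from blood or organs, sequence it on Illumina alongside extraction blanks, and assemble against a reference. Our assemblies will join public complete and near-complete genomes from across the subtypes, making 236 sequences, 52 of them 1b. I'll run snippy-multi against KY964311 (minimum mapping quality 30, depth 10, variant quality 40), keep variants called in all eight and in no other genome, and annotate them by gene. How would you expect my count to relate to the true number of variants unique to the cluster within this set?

A variant passes this filter by being called in all eight strains and uncalled in the other 228 genomes. The difficulty is that a missing call can mean either that a genome lacks the allele or that its sequence never aligned there.

Snippy handles assemblies by cutting them into artificial short reads and mapping these with BWA-MEM, an approach suited to close relatives. Assuming a 1b reference, the other 44 subtype 1b genomes should map reasonably well. The remaining 184, however, belong to subtypes that differ by roughly 20% of their bases. Many of their reads will be clipped or unmapped, particularly in variable regions such as E2, leaving long stretches below the depth threshold. Shared alleles there produce no call, even though the deposited genome is complete. Extraction blanks cannot reveal this.

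This matters only if those genomes often carry the cluster's alleles, and they probably do. Many substitutions in this virus are synonymous transitions at sites that change repeatedly, and a single match among 184 genomes disqualifies a marker. Some matches will be detected, but in poorly mapped regions the test largely becomes one of uniqueness within 1b. Differences in representation add to the error, since a shared base can be recorded inside a complex variant in a divergent genome and escape exact matching.

In the opposite direction, uneven random amplification could leave one of the eight without coverage and remove a true marker. If those assemblies are nearly complete, that loss should be smaller.

The count will therefore probably overestimate the true number, possibly by a large margin, with false markers concentrated in variable genes. The remedy is to align all 236 sequences directly, using a codon-aware alignment for the coding region, and inspect the actual base at every candidate position. Gaps and ambiguous bases should count as unknown, and each surviving marker should be reported with the number of genomes that could be assessed.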